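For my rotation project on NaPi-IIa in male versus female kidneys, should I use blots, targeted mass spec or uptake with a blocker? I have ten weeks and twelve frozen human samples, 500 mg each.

I'd use targeted mass spec, provided your core can start promptly, since it avoids unreliable antibodies and tolerates frozen tissue well.

1. Order two or three labelled peptides unique to NaPi-IIa now, as delivery can take a month, and practise on spare kidney.
2. Prepare membranes from 50 to 100 mg of cortex per donor, balancing sexes across batches.
3. Measure villin alongside, because varying proximal tubule content could mimic a sex difference.

If the core is booked, use blots, validating the antibody on transfected and untransfected cells. Uptake is worth adding only if function is the main question and pilot vesicles show sodium dependence, since it would consume most of your tissue. In that case, use a selective blocker such as BAY-767, as LC-1 also blocks NaPi-IIb and NaPi-IIc and would overstate NaPi-IIa activity in human kidney.

Six per sex will reveal only large differences, so plot every donor and note their ages.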